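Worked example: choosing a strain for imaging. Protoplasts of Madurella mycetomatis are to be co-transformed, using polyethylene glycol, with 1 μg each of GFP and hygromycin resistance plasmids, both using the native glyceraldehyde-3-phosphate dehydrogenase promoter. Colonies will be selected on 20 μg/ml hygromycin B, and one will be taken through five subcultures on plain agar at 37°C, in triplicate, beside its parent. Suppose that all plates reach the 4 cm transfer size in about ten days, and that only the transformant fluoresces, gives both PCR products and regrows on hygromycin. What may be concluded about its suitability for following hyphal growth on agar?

From the fungus's point of view, the harshest events come early. It loses its wall, is exposed to polyethylene glycol, takes up DNA and regenerates under hygromycin. By the time of comparison it has rebuilt ordinary hyphae, and each subculture brings only a brief wound followed by days of growth on plain agar at 37°C, just as its parent experiences. Lingering transformation stress is therefore unlikely to affect the reading.

What does persist is the constant production of GFP and the resistance enzyme, along with any gene disruption at the insertion sites. Either could slow growth, but a burden large enough to matter would delay arrival at 4 cm. A 20% reduction in extension rate, for example, would add roughly two to three days at each passage. No such delay appears through five subcultures in triplicate. A small cost, or a defect expressed only in a host, remains possible, but neither undermines use on agar.

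Without hygromycin, hyphae also have no reason to retain the plasmids, and could in principle match the parent by losing them. Yet after about 50 days without selection, the transformant still fluoresces, gives both PCR products and regrows on the drug. It is thus still in the labelled state when measured, and the parent's lack of fluorescence argues against native autofluorescence as the explanation. Extensive loss would show up as dark sectors or hyphae during imaging, and nothing described suggests it.

The transformant may reasonably be judged suitable for following hyphal growth on agar at 37°C. It retains its label over at least five passages without selection and extends at about the parental rate, so it can be used as a stand-in for the parent under these conditions.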